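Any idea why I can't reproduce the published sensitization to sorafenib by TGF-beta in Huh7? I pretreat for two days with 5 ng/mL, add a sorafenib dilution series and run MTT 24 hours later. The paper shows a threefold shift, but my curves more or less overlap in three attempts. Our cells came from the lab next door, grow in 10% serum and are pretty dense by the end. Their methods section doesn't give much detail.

Cell density is my leading suspect. Crowded Huh7 cells tend to resist oxidative death, and confluence can blunt TGF-beta responses. Try seeding 1,500, 3,000 and 6,000 cells per well in 96-well plates, aiming for 40 to 50% confluence when sorafenib goes on. Since TGF-beta slows growth, normalize each curve to its own sorafenib-free control, or pretreat in dishes and replate equal numbers.

Next comes serum. Sorafenib is highly protein bound, and serum supplies survival factors and antioxidants. Compare 10% with 2% during drug exposure, using about 0.5 to 20 µM sorafenib at constant DMSO, and keep TGF-beta present throughout.

Third, make sure the TGF-beta is working. Look for phospho-SMAD2 after an hour, and for elongated cells or increased SERPINE1 expression by 48 hours. If those are missing, try a fresh vial, reconstituted as directed, usually in 4 mM HCl with 0.1% BSA, and frozen in single-use aliquots. It is easily lost on plastic without carrier.

The readout may also be hiding a difference, because MTT at 24 hours mixes death with growth arrest and sorafenib's mitochondrial effects. Add a 48-hour point and a dead-cell stain such as propidium iodide. Compare your IC50 with theirs as well: if your controls already match their sensitized cells, you may have little room for a shift.

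The quickest test is one experiment crossing low and high density with the two serum levels, with and without TGF-beta, alongside the phospho-SMAD2 blot. Send off a mycoplasma test and STR profile meanwhile, since the cells are borrowed.

If signaling is intact and sparse cells still show no shift, get a fresh bank stock or the authors' own, as Huh7 varies considerably between labs. Ask them for their seeding density, serum level and whether TGF-beta stayed on. Overlapping curves after that would suggest the effect is specific to their conditions.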